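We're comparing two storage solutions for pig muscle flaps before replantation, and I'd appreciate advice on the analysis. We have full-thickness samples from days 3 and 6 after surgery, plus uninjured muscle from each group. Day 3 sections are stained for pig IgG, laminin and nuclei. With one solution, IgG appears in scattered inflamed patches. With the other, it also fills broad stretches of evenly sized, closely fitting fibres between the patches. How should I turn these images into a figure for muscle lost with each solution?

I would report two figures, because IgG can enter a fibre without proving it dead. A simple positive count could condemn your second solution for stretches of muscle that recover.

Scan entire sections, conceal the treatment labels, and use each group's uninjured tissue to define background and normal fibre size. With adjacent H&E to help, count stained fibres as necrotic when inflammatory cells surround or invade them. These are usually small or misshapen. Count stained fibres as leaky when their size and outline are normal, their nuclei are peripheral and there is no infiltrate nearby. Divide each count by all fibres and multiply by 100 for each pig, listing uncertain and regenerating fibres separately.

Treat the leaky label as provisional. It comes from sparse mouse evidence, and dead muscle without blood flow can also retain its outline and lack infiltrate. Confirm perfusion and examine matching regions at day 6. Full-sized, unstained fibres with peripheral nuclei and sarcolemmal dystrophin favour survival. Continuing breakdown, or small, centrally nucleated fibres with embryonic myosin, indicates death. Until then, describe those stretches as having increased permeability.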